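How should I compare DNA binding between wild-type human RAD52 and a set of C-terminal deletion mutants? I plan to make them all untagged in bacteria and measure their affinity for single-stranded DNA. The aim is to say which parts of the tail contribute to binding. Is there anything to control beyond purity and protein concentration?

Most people would confirm a clean band, equalize concentrations and start titrating. That misses the fact that RAD52 can contain both open and closed rings, which look alike by SDS-PAGE, intact mass and circular dichroism. In one lab's material, closed rings bind single-stranded DNA about ten times more weakly, and certain tail deletions increase their share. A mutant could therefore look defective while its open rings work normally.

Results vary between labs, and some preparations show only closed rings, so examine every protein, including wild type. Run high-resolution cation exchange in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Open rings elute first. Hold the salt at that peak for five column volumes, resume the gradient, and gel-filter the pools separately. Identify them by electron microscopy class averages, since deletions can shift elution.

If two proteins have the same single form, compare them directly. If they share none, you cannot blame the missing residues alone. Otherwise, report the proportions and base your conclusions on matching pools, ideally the open ones.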